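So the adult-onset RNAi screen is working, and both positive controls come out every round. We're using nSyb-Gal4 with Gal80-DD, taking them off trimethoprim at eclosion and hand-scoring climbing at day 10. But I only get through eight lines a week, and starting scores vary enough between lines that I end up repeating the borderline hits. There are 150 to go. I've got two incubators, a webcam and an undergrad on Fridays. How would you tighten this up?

I'd keep the genetics as they are, film several vials at once, and compare each vial with its own baseline. That tackles both the scoring time and the different starting scores.

Build a rack for eight to ten empty vials, with a ruler, a diffuse backlight and the webcam fixed in place. Use three vials of ten males per line. After ten minutes of acclimation, tap the rack down and film three trials a minute apart. Measure heights in Fiji from one frame at about four seconds, choosing a time before controls reach the top. Height tells you more than pass or fail, and FreeClimber can automate climbing speed if clicking becomes the bottleneck.

Test at day 1 or 2 and again at day 10, at the same time of day and at least 24 hours after CO2. Average the trials, treat the vial as the replicate, and compare its decline with that round's background-matched negative control. Flag lines that start badly separately, since Gal80-DD only partly represses nSyb-Gal4 at 25°C and they may have leaky developmental knockdown. Keep both positive controls in every round, and score one round both ways before switching.

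Then aim for 20 to 25 lines a week in overlapping batches, which means six to eight weeks of crosses plus three for the last batch to finish. Keep all experimental flies in one incubator at 25°C, and use the other at 18°C for stocks and banking virgins, your likely next bottleneck. Have the undergrad set crosses, code vials and analyze videos on Fridays. Friday crosses start emerging around Monday ten days later, so Tuesday collections give you a Thursday baseline and a day 10 test on the following week's Friday, when you have help.

Finally, stop repeating borderlines as they arise. Set a cutoff now, such as two standard deviations beyond the control decline, and retest hits and near misses together at the end with fresh crosses, six vials and an independent RNAi line. Include the poor starters, and rear that round and its controls on 1 mM trimethoprim at 18°C to reduce leak, allowing about three weeks. Move them to plain food at 25°C at eclosion, and check day 1 climbing and any known cellular phenotype before calling a hit adult-onset.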